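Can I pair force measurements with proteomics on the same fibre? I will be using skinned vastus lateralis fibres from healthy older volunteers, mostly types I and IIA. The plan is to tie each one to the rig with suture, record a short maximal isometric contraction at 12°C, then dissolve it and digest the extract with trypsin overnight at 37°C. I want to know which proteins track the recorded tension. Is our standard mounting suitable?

Record force with your standard suture mounting, and give each fibre an identifier that follows it from the trace to the digestion tube. That pairing is what your analysis depends on.

Mounting needs special thought when human IIA fibres have to contract in a warm bath, where they can deteriorate. For brief isometric activation at 37°C, people use glutaraldehyde-fixed ends, a preliminary cool activation and very small length changes. Your only contraction takes place at 12°C. By the time the sample reaches 37°C it is a protein extract, with its force already recorded and no structure left to preserve.

Set sarcomere length, measure cross-sectional area and activate to a plateau in the normal way. Divide active force by area, relax the fibre, and transfer it to your lysis buffer. Assign its type from the myosin heavy chain peptides, then relate protein abundance to tension while accounting for type, donor and multiple testing. Go ahead with the sutures, the 12°C contraction and the overnight digest.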